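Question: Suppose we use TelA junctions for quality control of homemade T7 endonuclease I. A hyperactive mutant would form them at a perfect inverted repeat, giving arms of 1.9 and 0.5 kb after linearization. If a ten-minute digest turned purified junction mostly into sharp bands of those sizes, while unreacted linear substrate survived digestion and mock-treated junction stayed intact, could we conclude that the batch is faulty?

Best answer: A contaminating general nuclease is everyone's first thought, but your intact linear substrate would argue against one.

Consider the reference material instead. It is symmetric, while your expected result describes asymmetric structures. When a standard has peculiarities of its own, they get blamed on whatever is being tested. Here you would be demanding 2.4, 3.8 and 1.0 kb products, and might throw away sound enzyme.

Normal T7 endonuclease I gives mainly arm-length fragments from these junctions, even under mild conditions, as if all four strands had been cleaved. Your supposed result would therefore show no fault. Symmetry hasn't been proved responsible, nor overdigestion ruled out, and a repeat with an asymmetric centre can behave the same way. Run a trusted lot in parallel, expecting mostly 1.9 and 0.5 kb from both. To test for classical two-strand cutting, use a junction with four unrelated arms.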